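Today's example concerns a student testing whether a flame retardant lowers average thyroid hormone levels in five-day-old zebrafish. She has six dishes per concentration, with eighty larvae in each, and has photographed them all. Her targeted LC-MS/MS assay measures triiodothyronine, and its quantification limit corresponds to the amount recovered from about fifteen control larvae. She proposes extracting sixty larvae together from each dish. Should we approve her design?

In untargeted profiling on a sensitive Q-TOF, the number of trustworthy features need not grow with the amount of tissue. A single larva of this age, extracted in 500 µL, can deliver about as many as ten. Laboratories disagree on how widely that holds, so you would verify it with tubes of one, two and ten. Where it does hold, you score and analyze animals separately, because combining them hides differences between sick and healthy fish without improving coverage.

Now look at her quantification limit. She needs fifteen larvae merely to reach it. One animal would supply about a fifteenth of the necessary hormone, and less if the treatment works. Separate tubes would give her no usable individual values, and her question is about the average anyway.

So we approve the design. Sixty larvae put her controls at roughly four times the limit, leaving room to measure a decrease. She should confirm that margin on a spare pool, prepare one extract per dish, and compare concentrations with six replicates each.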